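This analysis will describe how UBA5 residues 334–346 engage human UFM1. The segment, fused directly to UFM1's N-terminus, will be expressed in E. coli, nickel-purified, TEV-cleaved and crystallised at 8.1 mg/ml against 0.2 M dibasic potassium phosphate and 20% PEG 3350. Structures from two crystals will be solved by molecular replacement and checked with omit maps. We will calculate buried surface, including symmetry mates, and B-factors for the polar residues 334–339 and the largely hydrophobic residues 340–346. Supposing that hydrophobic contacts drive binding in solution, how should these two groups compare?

I'll follow the segment from the cell onward. An exposed tail could be clipped in E. coli, but with an N-terminal tag, clipped molecules would mostly be left behind at the nickel step. TEV should leave the segment intact, and a mass measurement would confirm that.

In the drop, where can the segment go? Without a linker, it may not reach the binding groove on its own UFM1. At roughly 0.7 mM, though, it can readily bind a neighbour's groove and make the same contacts. Analysing one chain alone could miss that interface, but including symmetry mates recovers it.

That calculation also collects incidental lattice contacts, so could these make the polar residues look like the anchor? They would have to rival the burial of several large hydrophobic side chains in a groove, which I'd roughly put at 300–500 Å². Packing could narrow the gap, but a reversal seems unlikely. Two crystals from one condition will probably share their packing, so I'd list the groove partner separately from other neighbours.

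Finally, I wonder whether the fusion itself flatters residues 340–346, since they adjoin UFM1 while 334–339 lie near a free end. It probably adds to the B-factor difference, and the junction contributes some trivial burial, which I'd exclude. However, tethering one end would not by itself seat side chains in pockets with clear omit density. Any polar residues too mobile to model will drop out of the averages, so I'd report them as disordered.

I expect residues 340–346 to bury more surface, both in total and per residue, and to have lower B-factors, close to those of the UFM1 surface they touch. Residues 334–339 should be less buried and more mobile, especially toward 334, although one or two may make ordered hydrogen bonds. That pattern would be consistent with hydrophobic anchoring, without measuring either group's binding energy.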